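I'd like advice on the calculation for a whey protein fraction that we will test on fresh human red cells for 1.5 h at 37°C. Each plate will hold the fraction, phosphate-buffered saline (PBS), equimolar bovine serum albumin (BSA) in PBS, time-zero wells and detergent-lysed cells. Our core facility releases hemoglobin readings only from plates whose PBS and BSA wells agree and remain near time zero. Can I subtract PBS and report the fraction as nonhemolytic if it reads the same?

Subtracting PBS and treating an equal reading as inactive is the standard approach, and it can miss a protein that lowers background lysis while causing some of its own. That concern arises when cells lyse appreciably in buffer alone, as has been reported for human red cells in a microplate assay, with BSA wells presumably lower.

Your facility's release rule removes the concern. On any plate you receive, PBS and BSA will agree and sit near time zero, so there will be no appreciable background for the whey fraction to suppress. Any meaningful lysis it causes will show above PBS. You do not need a further inert protein or two sets of results.

Average the replicates and calculate percent hemolysis as 100 × (sample − PBS)/(detergent − PBS), using controls from the same plate. Give the replicate spread along with the concentration and incubation conditions. Go ahead with PBS as zero, and if the fraction matches it, report no detectable hemolysis at the concentration tested.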